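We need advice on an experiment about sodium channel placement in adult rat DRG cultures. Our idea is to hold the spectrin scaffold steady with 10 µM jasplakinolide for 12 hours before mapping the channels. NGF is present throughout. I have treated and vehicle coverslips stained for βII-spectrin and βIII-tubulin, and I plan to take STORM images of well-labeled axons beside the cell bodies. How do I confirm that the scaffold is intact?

First find out how much of each axon still has a scaffold. At this concentration, jasplakinolide can leave mouse sensory axons with well-ordered spectrin interrupted by bare stretches. Imaging only well-labeled regions would miss those, and you might later map channels where spectrin is absent.

Pick isolated axons with the spectrin channel hidden. Move distally as well, because limited evidence suggests that healthy proximal DRG axons have weak periodicity. Your vehicle coverslips can confirm a suitable zone.

In registered widefield images, reduce tubulin to unbroken centerlines and set one spectrin threshold from background. Calculate occupancy as spectrin-positive centerline length divided by total centerline length. Check that nearby thresholds preserve the group ranking.

Then score order separately. Autocorrelate STORM profiles in 1,900 nm pieces with 10 nm bins, average within axons, and subtract the 95 nm trough from the 190 nm peak. State how you treated empty pieces.

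Call the scaffold intact only if both measures hold up against vehicle. Adult rat neurons may respond differently. If occupancy falls, titrate downward against both readouts.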